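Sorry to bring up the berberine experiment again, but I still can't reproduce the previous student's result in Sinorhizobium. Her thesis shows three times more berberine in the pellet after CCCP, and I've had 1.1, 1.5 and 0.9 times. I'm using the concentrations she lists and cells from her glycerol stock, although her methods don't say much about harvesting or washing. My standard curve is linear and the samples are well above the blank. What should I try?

My first suspect is washing, because berberine can leak out and erase the difference. Next is cell density, since dense suspensions soak up CCCP, followed by a degraded CCCP stock.

Take one mid-log culture at OD 0.5 and at your usual density, with a carbon source, and pretreat for ten minutes with fresh CCCP or solvent. After berberine loading, harvest half your usual way and half with a one-minute spin and one quick ice-cold rinse, keeping CCCP in the treated rinse. Normalise to biomass and include a cell-free tube, since carryover flattens ratios.

If neither change helps, follow berberine fluorescence in unwashed cells (about 355 nm excitation, 520 nm emission) across a CCCP titration. Her notebook or raw files may also show whether your controls are high or your treated samples low.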